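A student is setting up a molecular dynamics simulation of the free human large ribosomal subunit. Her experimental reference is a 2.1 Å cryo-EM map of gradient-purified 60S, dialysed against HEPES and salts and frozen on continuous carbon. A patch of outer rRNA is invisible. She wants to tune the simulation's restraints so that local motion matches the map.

**Should she model the patch as highly mobile?**
She should wait. Dialysis removed sucrose, without which subunits can aggregate and suffer peripheral damage despite carbon and a sharp core.

**What should she do first?**
She should concentrate fresh subunits in 12% sucrose, freeze them in about 1.2%, and screen neighbouring levels, since the evidence is limited.

**How does that guide the restraints?**
She should compare both maps at 6 Å using equal particle counts. If the patch returns, tuning to the original map would probably simulate an artefact.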